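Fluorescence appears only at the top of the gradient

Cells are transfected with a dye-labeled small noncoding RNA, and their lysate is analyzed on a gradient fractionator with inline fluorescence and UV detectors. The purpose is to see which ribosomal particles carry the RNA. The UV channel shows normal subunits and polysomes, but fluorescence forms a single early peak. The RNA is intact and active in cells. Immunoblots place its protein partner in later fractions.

The RNA may have detached during extraction or sedimentation. Raising detector gain cannot restore that contact, and ordinary low-dose fixation may preserve too little of it.

To correct this, fix cycloheximide-treated cells much more strongly, with approximately 2% formaldehyde for 10 minutes at room temperature. Stop with 100 mM glycine and wash in cold PBS. Disrupt them in detergent buffer on ice with a microtip sonicator, using five 10-second pulses near 30% output. Do not omit sonication to protect the polysomes, as they persist after fixation and the cells otherwise lyse poorly. Clear and filter before loading.

Optimize with 0, 0.5, 1 and 2% and one step above. Subtract the fluorescence of matched untransfected samples, then divide the area from 40S onward by the whole area. Adopt the dose at which this value levels off, or the strongest that still gives efficient lysis. Broad UV peaks are normal under these conditions.

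Evidence for this recipe is limited, so validate it locally. The partner should track the fluorescence, an unrelated labeled RNA should remain light, and eIF3 should stay concentrated at 40S. Do not read the ratio as absolute occupancy.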